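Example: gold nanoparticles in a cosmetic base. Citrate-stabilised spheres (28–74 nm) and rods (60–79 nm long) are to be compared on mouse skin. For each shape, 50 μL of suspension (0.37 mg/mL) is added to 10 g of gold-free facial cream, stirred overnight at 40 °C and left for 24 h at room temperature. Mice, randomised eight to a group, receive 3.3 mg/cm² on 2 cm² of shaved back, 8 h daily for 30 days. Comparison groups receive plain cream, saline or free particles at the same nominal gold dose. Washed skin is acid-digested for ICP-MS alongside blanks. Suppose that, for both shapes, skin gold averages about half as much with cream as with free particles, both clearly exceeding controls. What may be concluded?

Following the gold from the jar, you add 18.5 μg to 10 g of cream, so each mouse receives about 12 ng daily, or 370 ng overall. Even 1% retention would give roughly 0.4 μg/L in a 10 mL digest, which ICP-MS can measure, and your controls argue against background as the source.

Could gold be left behind during mixing? Half would have to stick to the vessel or separate out to explain the difference. That seems unlikely in a stirred, viscous cream, and digesting a few aliquots would confirm the dose. Particles may aggregate, but that is part of the cream's effect, and a proper aqua regia digest still counts them.

On the mouse, gold can be groomed off, washed away, lodged in the stratum corneum and follicles, or carried deeper. Onward passage of particles this large should be slight. Superficial gold, however, could make up much of the signal, and digestion erases its location.

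You may conclude that, for both shapes, this cream leaves about half as much gold in or on washed skin as free particles at the same nominal dose. That is a finding about retention. A claim about penetration into living tissue would need tape stripping or sectioning.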